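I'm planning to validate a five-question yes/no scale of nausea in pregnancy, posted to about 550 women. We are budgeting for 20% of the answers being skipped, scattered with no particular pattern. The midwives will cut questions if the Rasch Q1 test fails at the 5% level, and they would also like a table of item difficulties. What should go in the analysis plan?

Specify that skipped questions stay empty. Replacing them with each woman's likeliest answer under the model would make a valid scale fail Q1 more often than not, however patternless the skipping, and the midwives could cut good questions.

Estimate the model from all the answers given, by marginal maximum likelihood, and obtain H pairwise. Your difficulties and latent variance should come from this fit. Allow for somewhat lower reliability and a false failure rate near 10%.

Add two cross-checks. For women with at least three answers, draw each missing yes at random with probability 1/(1 + exp(δ − θ)), using estimated difficulty δ and nausea level θ, and retain everyone else's answers. Q1 then errs close to 5% of the time, though the difficulties bunch together. Also test the fully completed forms, remembering that a pass in that smaller group proves little.

Verify your error rates by simulating from the fit, deleting answers randomly and by nausea level, and comparing with the undeleted results. Ask the midwives to cut nothing unless the misfit survives a cross-check.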